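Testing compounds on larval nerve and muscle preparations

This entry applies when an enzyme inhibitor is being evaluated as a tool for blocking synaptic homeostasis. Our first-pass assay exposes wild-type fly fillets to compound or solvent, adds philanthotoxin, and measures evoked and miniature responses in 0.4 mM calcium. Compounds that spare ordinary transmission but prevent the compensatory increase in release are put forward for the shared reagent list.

Retest every compound at 1.5 mM calcium before listing it as a blocker. Some genetic blocks vanish at physiological calcium. That evidence is narrow, so check each drug individually.

1. Run compound and solvent, each with and without philanthotoxin, at constant magnesium. Use two-electrode voltage clamp, since large potentials understate differences in release.
2. Obtain quantal content by dividing the average evoked response by the average miniature. Halved miniatures should double it. Inspect the toxin-free groups too, because baseline effects may surface only now.
3. Where the block lifts, try 0.5, 0.7 and 1.0 mM, because users need to know where it ends.
4. With compound present throughout, apply toxin at 0.3 mM and record promptly at 1.5 mM, leaving minimal time for new induction. Complete compensation indicates that the drug spared induction. Check it on GluRIIA larvae at both levels, since their compensation is already established.
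5. Enter the tested calcium range on the list. Otherwise someone may use a drug that only hinders expression in low calcium as though it prevented induction.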